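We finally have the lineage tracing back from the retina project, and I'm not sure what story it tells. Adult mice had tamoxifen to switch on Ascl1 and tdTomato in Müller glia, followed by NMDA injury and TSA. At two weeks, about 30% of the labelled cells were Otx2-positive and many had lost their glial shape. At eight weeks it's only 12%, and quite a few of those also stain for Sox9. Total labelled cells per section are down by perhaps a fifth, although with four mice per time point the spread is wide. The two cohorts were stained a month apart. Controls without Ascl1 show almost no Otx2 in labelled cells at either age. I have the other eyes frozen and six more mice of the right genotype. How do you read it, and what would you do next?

My best reading is that Ascl1 starts a neuronal programme in many glia, but only some commit, while others stall or slip back. The Otx2 and Sox9 double positives suggest incomplete conversion, and the controls show that the response depends on Ascl1.

Death of converted cells remains a serious alternative. Start with 100 labelled cells, 30 of them Otx2-positive, and lose 20 of those: you get 10 out of 80, almost exactly your 12%. Your totals are too noisy to establish that loss, though, and both processes could be happening. The separate staining runs could also explain some of the drop.

I would use the frozen eyes first. Stain both ages and controls together for Otx2 and Sox9, with Cabp5 or Pcp2 on adjacent sections for bipolar maturation. Count blind at matched eccentricities, per millimetre of retina, treating each mouse as one replicate. Score morphology and nuclear layer, and confirm overlap in single confocal planes, because glial processes wrap around native Otx2-positive neurons.

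If the gap closes, it was largely staining. If Otx2-positive cells fall while labelled glia rise in absolute number, that favours reversion. If glial numbers hold steady, it favours death. Check whether Sox9 was already present in the Otx2-positive cells at two weeks, which would suggest they never fully left the glial state.

Hold the six mice until you have that result. If the decline holds, I would take all six at about four weeks with the same induction, since splitting them would leave two weak groups. Look for intermediate cells, TUNEL labelling and tdTomato debris inside Iba1-positive microglia, staining spare sections from the earlier cohorts alongside. Negative TUNEL will not exclude death, because dying cells are cleared quickly. If the decline disappears, use the mice at eight weeks to test maturation, ideally by patching.

For now, you can report Ascl1-dependent Otx2 induction, with stable neuronal conversion still unproven.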